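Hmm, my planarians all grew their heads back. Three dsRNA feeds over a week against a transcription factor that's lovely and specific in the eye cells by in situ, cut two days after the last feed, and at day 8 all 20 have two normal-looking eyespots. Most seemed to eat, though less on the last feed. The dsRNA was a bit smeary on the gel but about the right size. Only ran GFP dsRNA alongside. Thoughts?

My bet is incomplete knockdown, given the short schedule and declining appetite. The quickest check is qPCR with primers outside the dsRNA region, or your in situ, on these heads versus the GFP controls.

1. If the transcript persists, give six to eight feeds, three to four days apart, after a week's starvation. Aim for roughly 0.5 to 1 µg of dsRNA per µl of liver, add food colouring, and keep only animals that eat. Slight smearing is common, but remake the dsRNA if much of it runs below the band. If feeding remains poor, inject on three consecutive days.

2. If the transcript is down, residual protein or existing progenitors may have sufficed, or the defect may be hidden. Eyespots only show you pigment cups, so stain photoreceptors with opsin or anti-arrestin, count cells, and test light avoidance.

3. If strong knockdown still gives normal eyes after two rounds of regeneration, look for a paralogue and knock both down together.

Include ovo RNAi next time as a positive control, since it should give heads without eyes. And keep some of your current animals: refeeding and cutting them again is your fastest next experiment, as phenotypes often appear on the second regeneration.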